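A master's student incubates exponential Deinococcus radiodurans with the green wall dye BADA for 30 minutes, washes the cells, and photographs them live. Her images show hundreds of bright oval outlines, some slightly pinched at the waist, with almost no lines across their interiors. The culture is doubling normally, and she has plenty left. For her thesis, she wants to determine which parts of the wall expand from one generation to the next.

**1. Do the empty interiors show that septa are absent or idle?**

They show neither. Although a growing, double-layered septum might seem certain to shine, this pulse labels the peripheral wall of live D. radiodurans and leaves septa essentially dark. One oval may therefore contain two sisters.

**2. How can she find the septa?**

She should give about 30 µM BADA at 30 °C for 30 minutes, adding 15 µM Nile Red halfway through, and wash. This membrane stain reveals septa as red-only lines. Evidence for the pattern is limited, so she should confirm it in the separate channels.

**3. How can she locate growth?**

She should image newly separated, symmetric pairs immediately and after one doubling without dye, about 40–50 each time across independent cultures. First she measures one cell's green wall and red-only septum. Later she measures the green and red-only stretches around a daughter pair's exterior, excluding the new septum, and compares lengths by Mann–Whitney test. Provided BADA stays put, longer green stretches indicate peripheral growth, and longer red-only stretches indicate growth of septum-derived wall.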